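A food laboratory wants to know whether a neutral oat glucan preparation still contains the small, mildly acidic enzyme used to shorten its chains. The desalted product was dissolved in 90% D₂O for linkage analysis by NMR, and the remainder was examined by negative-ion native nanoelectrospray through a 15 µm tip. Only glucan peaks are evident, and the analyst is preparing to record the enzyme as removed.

Repeat the measurement in H₂O at the same concentration and tip size before declaring the enzyme gone. The reason follows from how peaks form.

If a charge state has total intensity I, its most populated adduct holds a fraction f, and the noise is σ, then S/N is approximately fI/σ. D₂O appears to increase sodium attachment to protein anions, reducing f. The enzyme can thus sink below detection at unchanged concentration, while neutral polysaccharides are barely affected.

Concentration cancels in the matched ratio R = (S/N in H₂O)/(S/N in D₂O). Measure R in replicate at about 10, 25, 50 and 90% D₂O, using enzyme-spiked product if necessary and taking both polarities from one tip without retuning. Isotope broadening affects both polarities, so a much greater negative-mode R, with multiplying adducts 21/z to 22/z apart, implicates solvent suppression.

Raising f restores some signal, so try 1 µm tips, ammonium acetate or instrument-dependent activation near 100 V. Few proteins have been characterised this way, and R is no correction factor. Quantify residual enzyme independently.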